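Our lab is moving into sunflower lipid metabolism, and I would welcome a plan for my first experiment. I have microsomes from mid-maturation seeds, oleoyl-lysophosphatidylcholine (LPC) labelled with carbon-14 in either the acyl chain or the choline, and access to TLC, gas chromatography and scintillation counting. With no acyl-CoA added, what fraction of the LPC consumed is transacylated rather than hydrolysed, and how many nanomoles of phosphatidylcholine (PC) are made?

Your most important choice is the dose. A generous, saturating addition can make free fatty acid the main product and conceal transacylation, so let the membranes' own LPC content set the amount.

1. Extract some microsomes, isolate LPC by TLC, and quantify its fatty acid methyl esters by gas chromatography against an internal standard. Safflower has about 14 nmol/mg protein, but sunflower needs its own value.
2. Multiply your value by the milligrams of protein per tube to get E. Add an amount of acyl-labelled LPC, A, at or just below E. If counts are weak, use a higher specific activity.
3. Sample over about 15 minutes at 30 °C. Include doses near 0.5, 1, 2 and 5 times E, because the dose effect has little supporting evidence and no known threshold.
4. Run the extracted lipids halfway up a plate in chloroform/methanol/acetic acid/water (90:15:10:3). Dry it, then run it fully in heptane/diethyl ether/acetic acid (70:30:1).
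5. Call the fatty acid counts H, and the combined PC and diacylglycerol counts T. New PC can quickly become diacylglycerol, probably through headgroup exchange, so PC alone may understate the route.
6. Report T/(T + H) as the transacylated fraction. For that route's share of glycerophosphocholine production, use (T/2)/(T/2 + H).
7. Calculate S as stock counts per nmol multiplied by A/(A + E). PC formed is approximately T/(2S), since each PC takes two LPC molecules. Skipping the dilution correction loses about half the amount. This assumes added and native LPC mix and react alike.
8. Digest the PC with phospholipase A2. Similar labelling at both positions supports transacylation of oleoyl-LPC, while about 90% at sn-1 points to residual acyl-CoA. Your choline-labelled substrate should give labelled PC and glycerophosphocholine. Labelled phosphocholine would suggest that phospholipase C is making diacylglycerol.

The answer will describe partitioning in isolated membranes. It will not establish maximal rates or flux in living seeds.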